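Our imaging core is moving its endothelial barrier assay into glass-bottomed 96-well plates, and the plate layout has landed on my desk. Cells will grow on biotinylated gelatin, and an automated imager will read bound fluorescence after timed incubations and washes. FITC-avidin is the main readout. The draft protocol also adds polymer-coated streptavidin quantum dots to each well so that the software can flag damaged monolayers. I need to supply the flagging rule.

I should flag wells by protein leakage and drop the dots from the rule. I will divide avidin's accumulation rate by its starting solution signal and set the cutoff between intact and deliberately scratched control wells.

Large particles report holes only if they must go between cells. These dots appear to go through them, and their resting apparent permeability can be roughly quadruple that of albumin-sized avidin. Bright wells could therefore be perfectly intact. That magnitude is unestablished in static plates, so I will compare both slopes and deposit patterns in my intact controls.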